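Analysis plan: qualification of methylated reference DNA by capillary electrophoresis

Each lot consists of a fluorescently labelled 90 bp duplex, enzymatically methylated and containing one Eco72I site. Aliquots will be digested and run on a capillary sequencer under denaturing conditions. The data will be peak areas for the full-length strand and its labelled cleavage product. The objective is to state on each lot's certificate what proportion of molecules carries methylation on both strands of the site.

We will first calibrate cleavage of hemimethylated DNA, because it contributes to both peaks. Labelled standards matching the lot will carry methylation on neither strand, the top only, the bottom only, or both.

Digestion will start at 1.8 units of Eco72I per pmol for 16 hours at 37 °C. We expect complete cleavage of the unmethylated standard, near-complete survival of the fully methylated one, and roughly 50% cleavage of either hemimethylated standard. That last figure is a crude gel-based value, so each run will measure it as h. Strong protection will not be inferred from a methyl adjoining the cut or from a low nominal enzyme excess.

For each lot, C will be product area divided by product plus full-length area. Since C ≈ N + hH for unmethylated fraction N and hemimethylated fraction H, certificates will report full methylation between 1 − C/h and 1 − C. We will use the smaller h and truncate at zero.

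This readout scores nicks in the labelled strand as cuts, so claims about double-strand cleavage will require native electrophoresis. MspJI digestion will corroborate only the presence of methylation.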